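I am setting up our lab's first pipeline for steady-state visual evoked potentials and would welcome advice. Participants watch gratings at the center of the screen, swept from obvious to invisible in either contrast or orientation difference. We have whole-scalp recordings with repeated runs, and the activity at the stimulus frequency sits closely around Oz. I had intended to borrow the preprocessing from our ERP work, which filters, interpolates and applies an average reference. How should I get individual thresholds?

Change the reference before anything else. Averaging over the head leaves posterior background rhythms largely untouched and can import artifacts from far away. Your response is focal, so a nearby reference can suppress that background more than it suppresses the response.

Keep the interpolation, then compute R = mean(Oz, O1, O2, POz, Iz) at every sample and subtract R throughout. Oz survives as a scaled difference from its surroundings, much like a Laplacian. Judge the outcome by z-scores, because amplitude will decline.

Next, average trials within steps and Fourier transform them. Subtract the mean of the flanking noise bins from the response amplitude and divide by their standard deviation, omitting the two adjacent bins. Select the electrode scoring highest over the easier half of each person's sweep, without merging the cluster's waveforms. Going from obvious to invisible, the threshold is the final nonsignificant step with at least three of the previous four above 2.33.

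Support for this choice is still narrow, so run your ERP reference alongside it and compare z-scores, missing thresholds and agreement between runs.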